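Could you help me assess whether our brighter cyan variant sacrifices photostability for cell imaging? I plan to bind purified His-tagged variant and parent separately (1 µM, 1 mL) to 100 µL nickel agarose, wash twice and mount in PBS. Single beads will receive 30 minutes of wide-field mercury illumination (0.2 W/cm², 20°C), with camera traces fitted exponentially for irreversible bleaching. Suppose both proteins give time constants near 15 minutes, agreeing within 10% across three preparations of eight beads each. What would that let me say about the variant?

I start with what a bleaching measurement assumes. It works best on thin, immobilized fluorophore samples in which every molecule sees the same light, has access to oxygen and stays dark once bleached. Does a loaded bead qualify?

My first thought is that packing protein onto beads might cause shading or exhaust oxygen, forcing both proteins towards the same rate. But 1 nmol on 100 µL of resin averages only 10 µM. With an extinction coefficient of roughly 30,000 per molar per centimetre, a 100 µm bead has an absorbance near 0.003, so even tenfold uneven loading would barely matter. The agarose is mostly water, and oxygen, at roughly 250 µM, crosses it in seconds. Neither effect is large enough.

Next I wonder about reversible darkening, which some cyan proteins show. To disguise a real difference, it would have to account for a substantial part of the slow decay. It usually appears as a quick initial drop, separable from a 15-minute process. I would fit any such drop separately and look for recovery after a few minutes in the dark.

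Finally, does equal fading mean equal performance when one protein is brighter? If the variant absorbs more strongly, it survives more excitations in the same time. If its fluorescence quantum yield is higher, it emits more per excitation. Either way, it delivers more photons before bleaching, provided its brightness advantage holds per molecule through these filters.

I would therefore say that the variant gains brightness with no detectable loss of photostability, to about 10%, under this illumination in PBS at 20°C. Its total photon yield should rise roughly in proportion to its brightness, and it should last longer when the lamp is dimmed to match the parent's signal. That is good support for wide-field cell imaging, although the 15-minute figure need not carry over to cells at 37°C or to laser scanning.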